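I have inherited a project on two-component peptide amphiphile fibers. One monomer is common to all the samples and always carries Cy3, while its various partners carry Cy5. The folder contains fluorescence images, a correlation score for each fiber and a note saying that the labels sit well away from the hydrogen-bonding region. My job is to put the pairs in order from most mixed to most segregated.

What would sorting these scores tell me? It would describe these labeled samples only. A distant dye can still disturb assembly, perhaps by shifting each monomer's balance of repulsion, hydrogen bonding and hydrophobicity. That explanation is unproven, and I have no correction factor.

So I need every pair with its colors reversed. I will plot the two distributions side by side, and abandon an image-based order if it flips or the shifts approach the differences between pairs. Obvious self-sorting would still be worth recording.

For the ranking itself, I need dye-free fibers, titrated until their circular dichroism levels off. Holding total concentration constant, I will subtract the mole-fraction-weighted pure signals from each mixture's signal. A remainder beyond replicate error suggests mixing. No remainder suggests segregation, provided the pure signals differ.

I also need mass spectra over minutes to days after 100-fold dilution into D2O, with pure fibers as references. Mixed partners should approach similar exchange kinetics, whereas segregated ones stay distinct even if both slow. I will claim only the qualitative order that both measurements support.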